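Whatever is present in bulk can impose its own chemistry on an experiment, and if it is never varied, something else takes the blame.

Some antibodies against plant wall sugars give weak staining in the high-salt buffer that suits others, probably because salt interferes with recognition. The section appears to lack the sugar. Staining a neighbouring section at lower salt tests that interpretation.

Similarly, biotin-bearing actin filaments scarcely settle on an avidin-coated membrane in strong salt, probably because their opposite charges no longer pull them together. The linker appears defective, although it works at low salt. In each case, a negative result reflects the surroundings as much as the thing tested.

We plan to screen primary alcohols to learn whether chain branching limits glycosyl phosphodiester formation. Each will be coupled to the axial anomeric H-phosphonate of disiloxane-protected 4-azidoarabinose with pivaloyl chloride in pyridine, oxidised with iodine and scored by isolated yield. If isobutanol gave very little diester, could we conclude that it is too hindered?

Every entry shares one solvent, in an excess large enough to turn a side reaction into a main one. Pyridine is this screen's salt, and low yield its faint stain. Unlike salt, it can destroy a reactant, displacing the activated anomeric phosphorus group to form an N-glycosyl pyridinium salt. A usable alcohol could therefore be rejected because the sugar was consumed. Judge branching only after changing the solvent.

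1. Dissolve each 0.1 mmol of dried sugar in 2 mL of dry 2,6-lutidine, a hindered and much poorer nucleophile.
2. Add five equivalents of alcohol and 4.5 of pivaloyl chloride.
3. Follow coupling to completion by ³¹P NMR, allowing about 22 hours.
4. Oxidise for an hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water, again excluding pyridine.
5. Compare isobutanol with a straight-chain control, which should give about 40%.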